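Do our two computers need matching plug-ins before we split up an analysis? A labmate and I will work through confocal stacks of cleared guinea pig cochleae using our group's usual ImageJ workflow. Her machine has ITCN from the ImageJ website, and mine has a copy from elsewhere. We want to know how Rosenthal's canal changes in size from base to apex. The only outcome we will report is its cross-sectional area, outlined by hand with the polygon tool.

Split the work and use both computers as they are. Your areas come from the outlines you draw and the image calibration, so no cell detection enters the result.

The ITCN download matters when people count spiral ganglion neurons. In confocal images of cleared, autofluorescent guinea pig cochleae, the ImageJ-website copy, recognisable by having no threshold setting, comes out around 60% above a human counter on average. For neuron numbers or densities you would both use the UC Santa Barbara copy at threshold 0.1, which on average is near the hand count. Canal area involves neither copy.

For your project, check that each stack has the correct scale in micrometres, and agree on where the canal boundary lies and which planes to sample. Select Area under Set Measurements, trace the canal and run Measure. Save each outline in the ROI Manager with its animal and turn, so that either of you can revisit it. Then combine your tables and report the areas as measured.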